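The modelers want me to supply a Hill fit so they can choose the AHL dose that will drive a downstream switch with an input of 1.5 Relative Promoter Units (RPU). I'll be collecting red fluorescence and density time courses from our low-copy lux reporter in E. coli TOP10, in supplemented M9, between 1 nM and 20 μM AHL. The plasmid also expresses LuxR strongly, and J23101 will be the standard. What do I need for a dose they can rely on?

J23101 is repressed in cells that have both LuxR and AHL. Under my conditions it loses about three quarters of its output at 20 μM, and less at 10 nM to 1 μM. Only certain promoters respond this way, so dosing the standard alongside the sensor won't cancel anything. It would raise my top point four- to fivefold and lower points by less. The fit would then promise 1.5 RPU at a dose that delivers too little, or even when the sensor can't reach that level at all.

Above all, then, my reference gets solvent without AHL. I don't need a pilot to decide that.

For the construct, I'll match the sensor's backbone, reporter, ribosome binding site and promoter-reporter junction. Since LuxR sits on the reporter plasmid, I'll also compare uninduced sensor and reference with and without its cassette. I expect little effect on this low-copy backbone, although on a medium-copy one it can halve a LuxR-repressible promoter's output. I'll try keeping the cassette in both first, which cancels its effect if both fall proportionally. Were AHL unavoidable in the reference medium, I would leave LuxR out of that strain and measure the cassette's effect separately, but separate wells spare me that.

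Next I'll subtract background from fluorescence F and optical density OD, and average S = (dF/dt)/OD over exponential growth. For every dose a, RPU(a) = S(sensor, a)/S(solvent-only reference).

Those values go into the fit, RPU(a) = b + (m − b)aⁿ/(Kⁿ + aⁿ), where b is basal activity, m is the maximum, K is the half-maximal dose and n is the Hill coefficient. Provided 1.5 lies between b and m, the required dose is a = K[(1.5 − b)/(m − 1.5)]^(1/n).

I'll send the modelers the dose from that single-denominator fit, noting that the reference had LuxR and no AHL.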